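Dear student,

Reagents contain more than their labels promise, and sometimes the extras produce the result. Fucosidase from cow kidney is sold to clip fucose from sugar chains, yet it can make fucose-free chains appear to contain that sugar, probably because a trace of another enzyme removes a different one.

Similarly, empty plasmid DNA from bacteria can slow mouse tumours despite passing an endotoxin test. Washing it with detergent largely ends the effect, so an immune stimulant probably accompanies it. In both cases, the activity probably depends on how the material was prepared.

Now consider your plan.

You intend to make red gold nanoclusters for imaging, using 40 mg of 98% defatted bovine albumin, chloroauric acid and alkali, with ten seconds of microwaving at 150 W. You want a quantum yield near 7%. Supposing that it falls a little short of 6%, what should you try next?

Your protein has had an extra cleaning, and cleaning takes away helpful companions as readily as harmful ones. It is like the washed plasmid, except that you want the lost activity. Adjusting the microwave would leave that loss untouched.

Bound fatty acids modestly brighten these clusters, probably by stiffening their surroundings or making them less polar. Add six equivalents of palmitic acid, or 62 µL of a 15 mg/mL ethanol stock, before or immediately after synthesis. Expect about a quarter more yield, and check against an ethanol-only sample of equal age. When buying albumin to use as supplied, choose ≥98% and not defatted.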